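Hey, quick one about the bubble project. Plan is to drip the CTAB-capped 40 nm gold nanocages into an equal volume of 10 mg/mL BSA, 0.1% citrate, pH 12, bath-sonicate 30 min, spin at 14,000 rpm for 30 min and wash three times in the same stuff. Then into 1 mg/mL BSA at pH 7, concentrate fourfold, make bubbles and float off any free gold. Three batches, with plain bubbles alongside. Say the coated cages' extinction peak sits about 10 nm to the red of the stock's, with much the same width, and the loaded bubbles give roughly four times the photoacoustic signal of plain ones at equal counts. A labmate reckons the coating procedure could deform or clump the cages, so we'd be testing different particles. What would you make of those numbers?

I'd start with what sets that peak. A nanocage's plasmon depends on its wall thickness, porosity, near neighbours and surrounding refractive index. Replacing CTAB with an adsorbed protein layer can reasonably move it several nanometres to the red, so 10 nm is unremarkable, although it doesn't prove complete exchange.

If the cages had clumped, I'd expect coupling at many different spacings to broaden the band and add a long-wavelength tail. Collapse or appreciable etching would typically move it by tens of nanometres or more, usually with broadening. Enough damage to give you a different population would be hard to hide behind a small shift and unchanged width. The chemistry is also reassuring: gold tolerates pH 12, a sonic bath is fairly mild, and excess, strongly negative albumin helps keep the cages apart as CTAB leaves. A few dimers or a little loss of residual silver could escape notice, but wouldn't change the interpretation.

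Then I'd ask what the photoacoustic signal would look like if no gold had attached. It comes from absorbed light becoming heat, and albumin and gas absorb very little in the near infrared, so I'd expect roughly the plain-bubble baseline. Free cages could raise it, but they would have to supply about three quarters of the total after flotation had separated them from the bubbles. Since 40 nm cages don't float, that would take substantial liquid carryover, which is unlikely with proper washing. Bubble scattering could alter the signal somewhat, but the count-matched control largely covers that.

I'd read your numbers as essentially intact, well-dispersed, albumin-coated cages that give the bubbles a real photoacoustic gain of about fourfold under your conditions. Nothing here supports meaningful deformation or clumping, and I'd carry on with the procedure as planned.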